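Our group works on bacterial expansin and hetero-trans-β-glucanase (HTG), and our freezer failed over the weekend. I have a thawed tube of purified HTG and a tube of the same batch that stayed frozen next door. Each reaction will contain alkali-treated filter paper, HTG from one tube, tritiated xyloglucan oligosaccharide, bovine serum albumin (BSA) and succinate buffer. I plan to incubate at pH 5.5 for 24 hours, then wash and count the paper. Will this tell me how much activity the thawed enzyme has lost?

Your reactions contain no expansin, and that settles the pH. When the quantity of interest is expansin's stimulation of HTG, pH 5.5 can hide the effect, so you would choose the pH by comparing reactions with and without expansin, starting at 4.5. You are measuring HTG itself, so its optimum of 5.5 is right. Keep the BSA, which appears to stop HTG becoming immobilised on the paper. Run both tubes in triplicate within the linear range, subtract inactive-enzyme blanks, and divide thawed counts by frozen counts to obtain the fraction of activity remaining.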